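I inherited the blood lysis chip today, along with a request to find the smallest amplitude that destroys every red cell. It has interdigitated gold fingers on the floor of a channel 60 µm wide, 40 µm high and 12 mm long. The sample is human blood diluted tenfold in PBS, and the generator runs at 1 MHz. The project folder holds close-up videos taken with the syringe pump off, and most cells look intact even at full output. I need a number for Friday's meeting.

Videos like these arise because negative dielectrophoresis pushes cells in saline away from the strong field at finger edges. Without flow, they settle over the finger centres and survive. Pumping would drag them across edge after edge, so this footage cannot give me the operating voltage. Longer exposures would risk lysing them by heat.

I need a threshold for each flow speed. Mean speed is Q/(width × height), so a flow rate Q of 13 µL/hr gives about 1.5 mm/s and an eight-second transit.

I will establish steady flow, check that intact cells exit unpowered, and apply my highest voltage while filming both ends. After several transits, success means that moving cells still enter, none leave, and none are piling up on the fingers. Cells should reappear when I switch off. Cooling between runs, I will descend in 1 V steps until survivors emerge, then repeat at higher speeds, expecting to need more voltage.

I will discard runs whose outlet nears 50 °C. Since video can miss survivors, I will also count effluent cells before reporting each threshold with its speed and channel dimensions.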